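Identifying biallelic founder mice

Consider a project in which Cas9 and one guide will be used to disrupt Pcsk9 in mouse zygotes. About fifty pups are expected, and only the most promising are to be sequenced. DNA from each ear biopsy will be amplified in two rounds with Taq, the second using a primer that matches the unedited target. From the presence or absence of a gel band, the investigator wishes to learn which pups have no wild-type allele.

The screen depends chiefly on the stringency of the second round. At the customary 1.5 mM MgCl₂, alleles with small indels can still amplify, causing biallelic animals to be rejected. Lowering the concentration to 0.8–1.0 mM suppresses most indels near the cut at mouse loci. A higher annealing temperature can also be sufficient. Laboratories differ in their results, for unknown reasons, so both adjustments should be tested for each primer pair.

**Prepare the templates.** Amplify 400–500 bp spanning the cut with standard magnesium and verify the product. Make control products from wild type, a sequenced mutant with a one-base indel close to the cut, and a mixture containing 1% wild type in mutant DNA.

**Position the primer.** Choose 20 bases along the protospacer, ending just short of the PAM or on its first base. Discrimination is best near the cut, and a single-base insertion ten bases away can escape either design.

**Vary the temperature.** Run the controls in ordinary master mix over an annealing gradient that includes Tm +4 °C.

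**Vary the magnesium.** Set up 25 µl reactions containing 10 mM Tris pH 8.3, 50 mM KCl, 200 µM dNTPs, 0.2–0.5 U Taq and 0.5–1 ng first-round product. Add MgCl₂ to 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 or 1.5 mM, and cycle 40–45 times, annealing near or above the Tm. Close spacing is necessary because a reaction that detects 1% wild type at 0.85 mM can fail altogether at 0.75 mM. Since dNTPs bind magnesium, their concentration must stay constant.

**Select and screen.** An acceptable condition reproducibly yields a band from the 1% mixture and none from the pure mutant. If there is no such condition, reposition the primer or sequence the pups directly. Otherwise, screen with all three controls in each run. Sequence the band-negative animals, because in-frame indels may leave the protein functional, and retain those carrying only disruptive alleles.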